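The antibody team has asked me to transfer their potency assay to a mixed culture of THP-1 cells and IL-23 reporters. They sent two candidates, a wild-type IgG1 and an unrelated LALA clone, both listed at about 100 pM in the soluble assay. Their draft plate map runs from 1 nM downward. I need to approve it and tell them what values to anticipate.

The usual reasoning would keep LALA at 100 pM and expect CD64 binding to bring the wild type down to perhaps 10 pM. Its flaw is assuming that co-culture is as easy as premixing. Cytokine released continuously next to reporters seems harder to intercept, and anchoring only makes up the difference. I should anticipate roughly 100 pM for wild type and 1 nM for LALA, within 0.5-2 nM. Their map could miss half the LALA curve.

There is also a floor. Occupying half the cytokine takes bivalent IgG at a quarter of its molar concentration or more, so a tight binder may have little room to improve.

Here is my revision.

1. I'll measure both baselines after premixing with conditioned medium, and rescale if they differ from the listed values.
2. I'll run twelve threefold points from 200 nM, a hundred times my upper estimate.
3. After overnight priming in 10 ng/mL IFNγ, I'll confirm CD64 and seed 250,000 THP-1 cells with 20,000 reporters per well in 96-well format. Antibody goes in alongside 8 µg/mL R848.
4. I'll read when antibody-free pilot wells peak, likely around 16 hours.
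5. I'll accept four-parameter fits only with both plateaus, average log IC50s across days, and give both baseline shifts plus the ratio between candidates.
6. Because the clones differ, I'll request each with the other's Fc. Co-culture potency should switch while conditioned-medium potency holds. I'll also check cytokine transcripts for changed production and test whether CD64 blockade lifts the wild-type IC50 toward LALA's.

My reply will say that the evidence is narrow and CD64's role still needs that direct check. The estimates apply to Fc-receptor-bearing producers in bovine serum. Human IgG might close some of the gap, and I can't infer which candidate would serve patients better.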